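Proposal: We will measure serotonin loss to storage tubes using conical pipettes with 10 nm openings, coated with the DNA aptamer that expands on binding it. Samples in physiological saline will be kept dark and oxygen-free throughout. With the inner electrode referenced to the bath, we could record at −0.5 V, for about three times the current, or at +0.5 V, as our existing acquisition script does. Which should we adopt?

Review: Oxidation would ordinarily be my concern, but excluding light and oxygen deals with it.

The choice rests on whether a bigger baseline brings a bigger response. It need not when the event being sensed acts by two routes, one of which reverses with the operating mode. The routes then reinforce each other in one mode and work against each other in the other.

Expansion dilutes the fixed charge in the DNA layer. That weakens rectification, reducing current magnitude at negative bias and increasing it at positive bias. The looser layer is probably also more permeable to ions, which increases both. At −0.5 V little net change remains, so a depleted sample could read like a fresh one, and an adsorbing tube would pass.

Adopt +0.5 V, the low-current branch, where the effects add and serotonin raises the current. Confirm the coating from full sweeps: log10 of the positive-to-negative current magnitude ratio should be roughly −0.5. Then calibrate fractional change at +0.5 V and dilute samples into the measured working range. Loss to a tube will appear as a smaller rise above the blank.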